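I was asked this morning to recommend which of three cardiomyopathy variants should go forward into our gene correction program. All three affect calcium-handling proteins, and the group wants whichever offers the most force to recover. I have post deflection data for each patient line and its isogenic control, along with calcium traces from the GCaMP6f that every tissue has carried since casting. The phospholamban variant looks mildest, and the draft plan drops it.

The standard move is to rank the deficits as they stand, but that assumes the sensor affects every line alike. GCaMP has been binding Ca²⁺ throughout culture. It could be easing the damage from one variant while slightly weakening the controls. With perhaps half a deficit hidden, I might discard our best candidate because we have already partly treated it.

I need the ranking from sensor-free tissues. I will request untransduced, empty-vector and sensor arms for every mutant and control, eight tissues each to start, with matched viral doses and independent batches. Age, pacing and bath Ca²⁺ must match too.

For each arm I will calculate R = mean mutant force / mean control force, then rank variants by untransduced 1 − R. An R(sensor) / R(empty vector) above one will flag masking, and absolute forces will show which genotype moved.

I cannot simply rescale the spreadsheet. The evidence is narrow, and other variants might be unaffected or worsened. Today I will reply that the ranking is conditional on sensor expression and that no variant should be dropped yet.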